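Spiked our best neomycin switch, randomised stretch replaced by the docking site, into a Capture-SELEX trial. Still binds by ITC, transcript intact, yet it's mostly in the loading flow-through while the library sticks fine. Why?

Most likely the docking site is paired up inside your folded switch, so the capture oligo can't reach it. A stable aptamer can bury that site and still bind neomycin perfectly well by ITC, whereas many library members leave it exposed.

First confirm that the site really is complementary to the oligo, and check the predicted fold of the full transcript. Then run the switch with and without excess oligo on a native gel, comparing room temperature mixing with heating together to 70 °C for five minutes and cooling slowly. Add magnesium after heating, and use the library as a positive control.

If it shifts only after heating, anneal that way before adding beads. If it never shifts, move the docking site or weaken the competing stem. I'd try two or three versions with the site in a tail that overlaps the closing stem by a few bases. If it shifts either way, the library may be outcompeting it for limited oligo, so load the switch alone and increase oligo and beads together. Use RNA that has never seen neomycin, since ITC carryover could lock the fold.

Once it sticks, compare neomycin elution with buffer alone, because a fully exposed site may capture well but never release. If no version does both, use a published Capture-SELEX aptamer and its ligand as your control.

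Library members that bury the site wash away too, however well they regulate. How often that costs you the best switch is unclear, but if you want maximum regulation and can screen hundreds of clones, run a separate selection on neomycin resin and screen its late pools for rare strong switches.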